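Polystyrene films slip on smooth amorphous fluoropolymer even during slow capillary levelling, so they flatten faster than on silicon. The slip length rises from tens of nanometres for short chains to a plateau of roughly 350 nm above about 100 kg/mol. For long chains in submicrometre films, theory predicts that no-slip fits underestimate viscosity severalfold. Your best bet is to plan for this slip and calibrate against silicon.

Do not borrow slip lengths from dewetting. On fluoropolymer, expect them to match levelling values for short chains but to be about a hundred times larger for the longest. This is not a like-for-like comparison, because dewetting has a moving contact line, different geometry and analysis, and much faster flow. The likely reason for the plateau is that gentle flow lets a few chains stay adsorbed.

For a workable estimate of the slip length b, use 1/b = 1/b_ideal + 1/b*, where b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. Here N is the molecular weight divided by 104 g/mol, the monomer size a is 0.3 nm, the entanglement length Ne is 517, and the fitted factor n is 0.45. Keep these values together, because n depends on this Ne.

To measure b, anneal an identical film on silicon beside your test film, since one profile alone cannot reliably separate slip from lower viscosity. Fit the silicon height profile h(x,t) with b = 0 to obtain v, the surface tension divided by viscosity. Then fix v and the measured thicknesses, and fit only b to the test profile using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

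This equation assumes b is much smaller than h, but an intermediate-slip model raises b by only about 30% at worst. The fitted b is insensitive to thickness and temperature. Before reporting values, check that late profiles collapse against x/t^(1/4) and, for other materials, that two base thicknesses give the same b.

For annealing time, first try dividing the no-slip time by F = 1 + 3b/h₀, where h₀ is the base thickness plus half the step height. This shallow-step approximation predicts roughly sixfold faster levelling for long chains at 200 nm, and twofold at 1 µm.

These numbers hold for narrowly distributed polystyrene of 8–373 kg/mol on Teflon AF, at 120–160 °C and shear rates around 10⁻⁶–10⁻⁵ s⁻¹. Silane monolayers give less slip in levelling than in dewetting even for short chains. Check before relying on a plateau there, with other materials or in faster flows. Neglecting slip remains right on uncoated silicon, or when 3b is far below h₀.

By default, plan with the estimated b, anneal a silicon reference alongside, and fit the slip length.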